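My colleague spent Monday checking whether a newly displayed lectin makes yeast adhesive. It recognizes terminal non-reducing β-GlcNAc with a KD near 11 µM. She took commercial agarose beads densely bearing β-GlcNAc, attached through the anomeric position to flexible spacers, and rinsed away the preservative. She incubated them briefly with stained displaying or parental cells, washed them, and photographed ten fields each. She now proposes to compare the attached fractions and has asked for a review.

Her comparison is appropriate. Lectins of this kind can give false negatives on untreated chitin, whose long chains may present too few accessible ends for a cell to grip. That is the case in which partial chitinase digestion helps. Her agarose already presents abundant terminal GlcNAc on spacers, so no enzyme treatment is called for.

She should calculate attached/(attached + free) for each strain and read a clear increase over the parent as lectin-dependent adhesion. The fractions describe the cells remaining after washing.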